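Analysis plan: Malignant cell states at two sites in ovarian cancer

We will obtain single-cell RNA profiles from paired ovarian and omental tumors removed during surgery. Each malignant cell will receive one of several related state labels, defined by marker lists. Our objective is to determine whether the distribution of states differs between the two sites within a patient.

Labels will come from Adjusted Neighborhood Scoring (ANS), which is more accurate for ovarian cancer states than the binned scoring in Seurat or SCANPY. Binned scores can sit at different levels despite control subtraction, allowing one signature to take over several states.

All specimens will be scored in one run to reduce score variation between samples. We make no assumption that this itself improves classification.

Genes will be ranked by mean log-normalized expression, and markers in the top 50 excluded. Every retained marker will receive 100 neighboring controls matched to its mean. For each cell, we will average the differences between markers and their control means within each signature, and assign the highest-scoring state.

The benefit of ANS is still uncertain for lists taken from other studies. We will therefore verify that each such signature leads in its own independently annotated group.

Because balanced accuracy is expected to be only near 60%, we will compare sites using pooled ANS labels and treat small differences as exploratory.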